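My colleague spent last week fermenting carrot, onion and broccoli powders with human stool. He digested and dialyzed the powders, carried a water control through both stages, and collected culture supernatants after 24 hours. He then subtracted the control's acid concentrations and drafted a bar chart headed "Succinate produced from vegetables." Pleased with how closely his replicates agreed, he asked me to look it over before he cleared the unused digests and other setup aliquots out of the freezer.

I told him to keep those aliquots, because the chart does not yet support its heading. Each bar combines the vegetable's effect during incubation with whatever difference existed at the outset. Succinate from a digest can outlast dialysis, and the water control has no equivalent load. Even his tallest bar could represent a concentration that dropped. Close replicates offer no reassurance, since bottles filled from one digest inherit the same acids.

He should measure succinate in each stored digest, including the control, multiply by the share of culture volume it occupied, and add what the medium and inoculum supplied. That reconstructs a separate baseline for every treatment. Subtracting the starting gap between vegetable and control from each bar then gives an estimated net effect, which he should show with its uncertainty and baseline.

Little is known about how often this carryover is large. If his gaps prove negligible, the bars can stand. Until then, he should present only final concentrations and say that their source is unresolved. His next run should include samples from all bottles at inoculation.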